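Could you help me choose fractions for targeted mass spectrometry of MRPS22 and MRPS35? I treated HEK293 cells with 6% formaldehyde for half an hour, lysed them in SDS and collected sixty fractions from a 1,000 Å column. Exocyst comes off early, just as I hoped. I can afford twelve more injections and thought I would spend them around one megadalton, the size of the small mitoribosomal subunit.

Sampling only at one megadalton would probably miss both proteins. Fixation that holds exocyst together can fail for this matrix complex, leaving SDS to release monomers of roughly 40 kDa.

First establish whether the mitoribosome was crosslinked, since this expectation rests on limited evidence. Blot early and late fractions for both targets, then divide each peak's apparent mass, calibrated in SDS, by its monomer mass. If the ratios are near one, inject the late fractions to detect the proteins. To study the assembled subunit, spend those injections on a native separation.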